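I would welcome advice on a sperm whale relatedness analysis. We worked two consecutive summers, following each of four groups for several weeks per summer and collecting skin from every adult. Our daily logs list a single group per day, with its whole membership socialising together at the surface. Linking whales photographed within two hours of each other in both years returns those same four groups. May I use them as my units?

Yes, you may. That criterion causes trouble when links pile up over years between units that are slowly joining, or between matrilines that spend much of their time separated. In such records, membership needs examining year by year. Your logs already show each group whole and on its own, day after day, in both summers, so pooling has hidden neither process.

Build one matrix of pairwise relatedness and another marking shared membership. Compare them by permuting whale identities, and report mean relatedness within and between the four units for those summers.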